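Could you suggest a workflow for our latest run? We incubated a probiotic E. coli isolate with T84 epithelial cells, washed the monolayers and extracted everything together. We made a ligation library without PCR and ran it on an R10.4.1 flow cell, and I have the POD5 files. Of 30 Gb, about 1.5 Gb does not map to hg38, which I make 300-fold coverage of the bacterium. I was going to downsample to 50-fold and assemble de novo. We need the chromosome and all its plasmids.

Hold off on downsampling, because much of that 1.5 Gb may be human repeats and poor reads. If only a tenth were bacterial, your intended 50-fold sample would really be 5-fold. Using the whole lot has its own risk, as the repeats can snarl the assembly and appear as extra plasmids.

Your library preserves a way to recognize the right reads. E. coli marks its DNA with Dam 6-methyladenine (6mA), human cells do not, and you can call the mark without knowing the genome. Here is what I would do.

1. Rerun basecalling on the POD5 files with an R10.4.1 6mA model. Stay in BAM format, since FASTQ conversion usually loses the MM and ML tags.
2. Replace hg38 with T2T-CHM13, including the mitochondrial genome. Save the mapped reads as your negative control.
3. Find the Dam sites in each read's own sequence, expecting about one every 256 bases. Skip Dcm, whose calls are more vulnerable to basecalling errors.
4. Treat probabilities over 0.8 as methylated and under 0.2 as unmethylated, ignoring the rest. Score each read by the methylated fraction of its called sites.
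5. Keep unmapped reads with at least three called sites and a score of 0.5 or more. This is the step that matters most, and those numbers are only a first guess. Overlay the human and unmapped score histograms, and cut in the dip beneath the high peak, excluding virtually all human reads.
6. Divide the kept bases by 5 Mb to get your usable coverage. Downsample now if you have a surplus, and assemble.
7. Look for a clean graph and the dam gene. Every plasmid should be Dam-methylated and should not match human repeats.
8. Before calling any expected plasmid absent, search the discarded reads and run a PCR, since small or site-poor ones can fail selection.

Support for this approach is limited and comes from older pores and hg38, so your gain may be smaller. You can measure it by also assembling all the unmapped reads, and a random sample of them as large as your selected set.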